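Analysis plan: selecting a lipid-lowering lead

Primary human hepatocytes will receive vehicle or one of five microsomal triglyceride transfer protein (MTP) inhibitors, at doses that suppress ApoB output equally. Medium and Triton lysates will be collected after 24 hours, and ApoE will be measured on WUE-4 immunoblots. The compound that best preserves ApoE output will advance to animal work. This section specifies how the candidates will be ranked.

WUE-4 gives less signal for sialylated ApoE than for the same amount without sialic acid, even after SDS-PAGE. Because MTP inhibition can increase ApoE sialylation in these cells, a ranking from untreated aliquots could reject a compound that leaves output intact. Recombinant standards would not prevent this error.

Every medium and lysate sample, including vehicle, will therefore be halved before SDS is added. One half will receive broad-specificity neuraminidase and the other buffer, for one hour at 37°C. Pairs will share a gel with an enzyme-only lane. We will accept digests when the upper bands have collapsed, extra enzyme adds no signal and exposures remain linear.

Candidates will be ranked by digested medium signal, summed over all ApoE bands, normalized to cell protein and expressed relative to digested vehicle. We will also report each sample's digested/mock gain, since no general correction factor exists.

Evidence for this bias is limited to one antibody in cultured liver cells, so the leading candidate's result will be confirmed by mass spectrometry of unglycosylated peptides before it advances.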